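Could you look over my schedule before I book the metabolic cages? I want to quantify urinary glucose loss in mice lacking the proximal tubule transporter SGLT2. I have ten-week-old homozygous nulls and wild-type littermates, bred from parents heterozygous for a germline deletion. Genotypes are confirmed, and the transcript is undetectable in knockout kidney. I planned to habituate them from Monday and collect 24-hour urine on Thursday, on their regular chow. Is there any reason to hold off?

Urine reflects the transporter protein present in the tubule, and that protein can linger for weeks after its mRNA has gone. This matters when a gene is switched off in an adult kidney, whose long-lived cells are already stocked with transporter. In that case I would allow about five weeks, give a booster and verify depletion in cortex separately.

Your mice inherited the deletion, so they have never made functional SGLT2. There is no earlier supply to wait out, and Thursday is fine.

Habituate them Monday through Wednesday, with sexes balanced and both genotypes run together. Keep water freely available, since mice that spill glucose pass more urine. Regular chow will do, because SGLT2 normally recovers most filtered glucose and its absence is evident without an added load.

Record body weight, food intake and urine volume, and keep samples cold so that microbes do not consume the sugar. Multiply glucose concentration by 24-hour volume, measure blood glucose alongside it, and compare the genotypes as you intended.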